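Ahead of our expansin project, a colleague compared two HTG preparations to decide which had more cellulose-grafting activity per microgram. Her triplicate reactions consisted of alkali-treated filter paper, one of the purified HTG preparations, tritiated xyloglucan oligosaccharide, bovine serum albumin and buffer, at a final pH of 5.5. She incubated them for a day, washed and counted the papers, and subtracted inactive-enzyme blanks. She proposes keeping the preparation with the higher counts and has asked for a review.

These counts arise when HTG cuts a cellulose chain and joins it covalently to a labelled oligosaccharide. Once loose label is washed away, the radioactivity left on the paper reflects how much grafting the enzyme has done.

The choice of pH becomes a trap when the quantity sought is the extra grafting caused by bacterial expansin. That stimulation nearly disappears at pH 5.5 and is clearest at 4.5, so such work needs a pH chosen by comparing reactions with and without expansin. Her reactions contain no expansin, however. She is measuring HTG itself, and its optimum of pH 5.5 is the right place to do so. Moving to 4.5 would only cost signal.

The routine procedure therefore stands:

1. Give each 20 mg portion of washed paper 30 µl of liquid containing a known mass of HTG, 1 kBq of oligosaccharide, 0.15 M succinate and 0.33 mg/ml albumin. The albumin belongs there because it appears to keep HTG from being immobilised on cellulose.
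2. Incubate sealed triplicates and blanks for 24 hours at 22°C. Include a shorter incubation or a dilution to confirm that both preparations are in the linear range.
3. Stop the reactions with 30% formic acid.
4. Treat the papers with 6 M NaOH for 12 hours at 20°C and again for one hour at 100°C, using resistant vessels and face protection. Rinse overnight in running water.
5. Count by scintillation and calculate specific activity as (sample counts − blank counts) / (micrograms of HTG × hours).
6. Compare the two means against the scatter among replicates.

If she used equal enzyme masses, stayed in the linear range and sees a difference clearly larger than the scatter, she should keep the higher-counting preparation as proposed. This comparison needs no pH scan.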